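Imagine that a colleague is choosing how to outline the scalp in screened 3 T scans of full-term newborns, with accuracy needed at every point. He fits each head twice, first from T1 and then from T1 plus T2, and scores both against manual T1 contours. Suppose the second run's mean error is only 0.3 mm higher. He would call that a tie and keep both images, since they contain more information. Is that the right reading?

Threshold the T1 automatically, and compare all three surfaces by their 95th-percentile and maximum errors. To set the threshold, try each intensity, find the fractions w0 and w1 of voxels on either side and their mean intensities m0 and m1, and keep the value that makes w0 × w1 × (m0 − m1)² largest. Fill the resulting boundary in all three planes.

His means do not establish a tie. When T2 is added to a neonatal fit, a rise that small can accompany a more than doubled 95th-percentile error, because most of the surface remains close and masks the bad regions. A fixed algorithm need not benefit from extra information.

Nor is his first run necessarily good enough. A T1-only fit can retain nearly the same worst error, which thresholding can reduce by roughly two thirds for a slightly higher mean. That ranking rests on one fitter and protocol, and his contours let him check it cheaply. Unless that check contradicts it, he should adopt the thresholded T1.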